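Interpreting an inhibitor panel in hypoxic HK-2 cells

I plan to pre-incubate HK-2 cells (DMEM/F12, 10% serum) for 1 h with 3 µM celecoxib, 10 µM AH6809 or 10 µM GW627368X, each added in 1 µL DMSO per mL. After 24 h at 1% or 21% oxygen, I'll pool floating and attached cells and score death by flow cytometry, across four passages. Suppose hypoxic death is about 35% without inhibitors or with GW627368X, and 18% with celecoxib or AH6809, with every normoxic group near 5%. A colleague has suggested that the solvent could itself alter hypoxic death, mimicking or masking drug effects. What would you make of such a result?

The pattern suggests that COX-2-derived prostanoids promote hypoxic death through an AH6809-sensitive receptor, with no evident need for EP4, the target of GW627368X. Both protective drugs reduce the excess over normoxia from about 30 percentage points to 13.

Could DMSO be responsible? It can scavenge radicals and, at higher concentrations, injure cells, but 1 µL per mL is only 0.1%, which is usually well tolerated. More decisively, all three inhibitor groups receive the same amount. If it were protective, the GW627368X group should benefit too, yet it matches the group without inhibitors. That drug would need to cancel the benefit almost exactly while being harmless in normoxia. Masking would require a similarly neat coincidence. Adding 0.1% DMSO to your controls is routine, but a shared solvent cannot explain 18% versus 35%.

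The pharmacological reading therefore holds. The result supports a COX-2 pathway contributing a little over half of the hypoxia-induced death, plausibly through PGE2 acting on EP1, EP2 or EP3, which AH6809 does not distinguish.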